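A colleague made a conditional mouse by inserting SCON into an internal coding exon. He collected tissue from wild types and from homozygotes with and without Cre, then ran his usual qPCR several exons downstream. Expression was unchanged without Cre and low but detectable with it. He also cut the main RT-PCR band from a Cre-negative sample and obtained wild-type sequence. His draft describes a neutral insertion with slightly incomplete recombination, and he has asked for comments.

Neither conclusion follows yet. The purified band shows only that some normal mRNA exists, and the qPCR counts anything containing its distant target. SCON splits the exon into an upstream part, A, and a downstream part, B. Its donor, which survives Cre, can join A directly to the next native exon. His unchanged signal could therefore include messages without B, and his residual signal could come from fully recombined cells.

The essential addition is a qPCR assay spanning B and the next exon. He should report it beside the distant assay as 100 × 2^(−ΔΔCt), where ΔΔCt is the sample's reference-normalised Ct minus that of wild type. A lower value at B would support skipping.

He must also count B's bases. The number should not divide by three, and joining A to the next exon should produce an early stop. If the frame is preserved, active protein might persist after Cre, and a different insertion site is advisable.

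To identify the transcripts, he should repeat RT-PCR on all three genotypes, from the preceding exon to several downstream exons, because a single pair may overlook a minor form. Skipping shortens the product by B's length. Retention lengthens it by 189 bases unrecombined or 55 recombined. Faint bands need sequencing as well, and any also seen in wild type are likely to be native.

Scarce retained transcripts call for a cassette primer, with a synthetic positive template and reactions omitting reverse transcriptase. Finding the remnant would not rule out skipping, and a cassette-to-B product alone might represent excised RNA.

If B is reduced before Cre, the draft should describe a possibly weakened allele, with both wild-type and Cre-negative animals used in phenotyping. If B vanishes after Cre and the frame shifts, the residue is consistent with a null, ideally confirmed at protein level. His allele may prove sound. Reports on artificial introns are mixed and the prevalence of skipping is unknown, so these checks must decide.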